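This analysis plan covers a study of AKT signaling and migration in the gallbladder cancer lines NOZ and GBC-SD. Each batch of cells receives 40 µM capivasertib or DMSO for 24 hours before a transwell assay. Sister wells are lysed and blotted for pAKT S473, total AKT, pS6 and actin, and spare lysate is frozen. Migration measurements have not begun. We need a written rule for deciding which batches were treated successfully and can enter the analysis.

Acceptance will rest on downstream phosphorylation, under this rule: "A batch passes if pS6/actin is reduced relative to matched DMSO, with confirmation by pPRAS40 and even loading. Lower total AKT is permitted but is not required." A day of capivasertib at 25–50 µM can reduce AKT protein itself. Demanding constant total AKT could therefore exclude well-inhibited batches and might favor weakly treated ones.

The rule will be implemented as follows.

1. Loading and lysate integrity will be assessed from actin or a total protein stain, never from total AKT. Weaker AKT and pS6 beside intact actin fit a drug response. Fading of every band will prompt a check for underloading, degradation or cell death.

2. Each band will be reported separately as fold change = (band/actin in treated cells) / (band/actin in DMSO). We will not rely on pAKT/total AKT alone, since halving AKT doubles that ratio with no gain in pAKT.

3. Three independent pilots will be run per line at the planned dose and duration, with replicate DMSO wells and parallel viability measurements. They will include pPRAS40 because pS6 reports AKT activity indirectly.

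4. The pilots will set the expected direction of pAKT. It usually rises with capivasertib although the drug-bound kinase is inactive, but it can fall with ATP-competitive inhibitors in some settings. If an expected rise is missing while pS6 falls, we will check whether AKT loss has hidden it.

5. Numerical limits will come from the treated pilot samples and the spread among DMSO replicates, since AKT loss has no established general size. The limits must accept treated pilots and reject comparisons of DMSO with DMSO, and they will be fixed before migration is measured.

Passing will establish pathway inhibition. It will not establish that a migration effect at this high dose is specific to AKT.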